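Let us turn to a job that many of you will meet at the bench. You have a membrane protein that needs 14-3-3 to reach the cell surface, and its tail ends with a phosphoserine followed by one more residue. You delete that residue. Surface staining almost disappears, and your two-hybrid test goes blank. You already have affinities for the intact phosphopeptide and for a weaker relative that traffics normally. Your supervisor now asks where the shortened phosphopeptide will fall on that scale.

The quick answer, "last, with no measurable binding," could put the Kd ten times too high and get the order wrong as well. Ask yourselves who attached the phosphate. In cells, a kinase did, with phosphatases working against it. In your peptide, a chemist did, on essentially every molecule.

Write this down: occupancy is about f × P/(Kd + P), where f is the fraction phosphorylated and P is the concentration of excess partner. The kinase and 14-3-3 both read the residues beside the serine. Your deletion can hinder both, and those two modest penalties multiply.

So here is the move that matters most. Take the mutant's own parent and multiply its Kd by roughly 3 to 25. Suppose the relative binds fifty times more weakly than that parent. Then you expect your apparently dead mutant to beat a working tail! We know this range from very few tails, so you must check it.

Use about 10 nM labelled phosphopeptide, with unphosphorylated peptide as your control, and add protein from 1 nM to about 100 µM. Try gamma or eta first, because sigma may miss the interaction. Fit signal = baseline + amplitude × P/(Kd + P), then fill in points near the Kd. Keep to one technique for every tail.

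Now go after f. Compare the variants in a kinase reaction brief enough to reveal rate differences. Run cell samples on a phosphate-affinity gel beside phosphatase-treated and serine-to-alanine controls. If there is a neighbouring phosphosite, order singly and doubly phosphorylated peptides, because a phosphate just upstream can nearly abolish binding.

Then come back to that relative. If your mutant binds at least as well, you cannot blame affinity alone. Look at phosphorylation and at other partners, including the COPI retrieval coat, which the phosphate itself can keep away.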